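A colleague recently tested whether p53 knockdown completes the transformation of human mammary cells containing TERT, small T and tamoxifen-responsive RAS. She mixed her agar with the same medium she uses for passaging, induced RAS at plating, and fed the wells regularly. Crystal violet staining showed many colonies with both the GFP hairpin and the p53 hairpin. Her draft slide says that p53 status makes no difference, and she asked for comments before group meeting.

Plates like these can arise when EGF, insulin and hydrocortisone are available from the moment of seeding. Well-supplied cells may never meet the stress that engages p53, so the controls form colonies too. Her slide may therefore show a false negative.

I recommend a repeat in which washed cells spend their first three days without any of those supplements. The bottom agar matters as much as the top agar and overlay, because anything in it will diffuse up to the cells. Inducer belongs in all three from the start. On day 3 she should return to complete medium with inducer, then feed matched volumes every two to three days and count at around three weeks.

If p53 was being masked, the GFP hairpin wells should lose far more colonies than the p53 hairpin wells. Evidence for the approach is limited to one mammary model, so her original condition and uninduced wells should run beside it. The revised slide should mention the deprivation, since surviving it may be part of what p53 loss confers.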